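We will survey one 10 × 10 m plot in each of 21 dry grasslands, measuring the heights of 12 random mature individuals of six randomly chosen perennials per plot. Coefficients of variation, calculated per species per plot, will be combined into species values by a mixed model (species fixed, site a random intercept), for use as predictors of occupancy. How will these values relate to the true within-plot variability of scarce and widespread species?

The variability begins among the mature plants of one species in one plot. Choosing six species at random leaves some populations unmeasured, and some scarce species will be missed altogether, but selection within a plot does not depend on how variable a population is. Choosing 12 mature individuals at random then leaves out juveniles, so the quantity carried forward is variation in adult height.

Each set of 12 heights becomes a coefficient of variation. Small samples underestimate this slightly, by roughly 2% of its value for near-normal heights and somewhat more for skewed ones. Because every estimate uses 12 plants, that shortfall is much the same for scarce and widespread species. Random error is larger, at roughly 20 to 25% of the value per estimate.

The 126 estimates then enter the model, with widespread species contributing more of them. This unequal effort could create a false link with occupancy if the measure grew with sampling, as a range does, or if heights were pooled across sites so that differences between sites entered the variation. Here each coefficient is calculated within a plot, and averaging more of them improves precision without raising the expected value. The site intercept absorbs shared site effects, and because species is fixed, poorly sampled species are not shrunk towards the overall mean.

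The species values should therefore be approximately unbiased estimates of within-plot adult height variability for scarce and widespread species alike, with no built-in trend with occupancy. They will differ in precision, with a relative sampling error of roughly 20 to 25% for a species measured once and about 10% for one measured in five plots, plus any real variation among its populations. When the values are used as predictors, that noise will tend to weaken a true relationship, so their standard errors are worth carrying into the occupancy analysis.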